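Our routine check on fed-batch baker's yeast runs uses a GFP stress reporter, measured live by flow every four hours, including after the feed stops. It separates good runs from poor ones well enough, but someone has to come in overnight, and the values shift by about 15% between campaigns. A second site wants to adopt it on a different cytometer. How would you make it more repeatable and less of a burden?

I'd move to automated sampling into fixative, read the samples in one daytime batch, and report results against beads and a shared biological reference. Set it up in this order:

1. Check whether you need the night samples. Reanalyze past campaigns without them, and if the calls hold, drop them. If they trigger immediate interventions, you'll need online cytometry instead of delayed readings.

2. Validate a hold method. Start with 2% formaldehyde for 15 to 20 minutes, then wash and store in PBS at pH 7.4, cold and dark. Compare with live samples after 0, 24 and 72 hours. Include samples taken after the feed stops and compare their histograms, because a subset of starved cells can acidify and dim their GFP. Fixing and neutralizing can remove that effect, which may be part of what currently distinguishes your runs. If you stay with live readings and that dimming blurs your calls, consider validating an mScarlet-I version, which stays bright in acidified yeast, and dividing its signal by forward scatter.

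3. Automate collection with a refrigerated sampler that purges its line before each draw. If it can't wash, validate the full overnight exposure to fixative. Dilution into cold PBS is simpler and worth testing alongside, though GFP can continue maturing during storage.

4. Calibrate each session. Fix the detector settings, track them with multipeak beads, and convert medians to equivalent fluorescein units or use GFP calibration beads. Spectrally matched standards transfer better between different filters than rainbow beads do.

5. Share reference cells. Freeze single-use aliquots from large batches of unstressed, stressed and nonfluorescent cells, and run them at both sites. Drifting beads point to the instrument, while drifting references with steady beads point to handling. If both hold steady, your 15% probably comes from the cultures.

6. Standardize the rest, including the seed bank, dilution, time to reading and singlet gating. Collect at least 10,000 cells, and time samples from feed start and stop.

Before switching, run the old and new methods together for about three campaigns, including a poor or deliberately stressed run, and exchange split samples. Agree on acceptance limits beforehand, such as 10% between sites, and derive a fresh pass threshold from those data.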